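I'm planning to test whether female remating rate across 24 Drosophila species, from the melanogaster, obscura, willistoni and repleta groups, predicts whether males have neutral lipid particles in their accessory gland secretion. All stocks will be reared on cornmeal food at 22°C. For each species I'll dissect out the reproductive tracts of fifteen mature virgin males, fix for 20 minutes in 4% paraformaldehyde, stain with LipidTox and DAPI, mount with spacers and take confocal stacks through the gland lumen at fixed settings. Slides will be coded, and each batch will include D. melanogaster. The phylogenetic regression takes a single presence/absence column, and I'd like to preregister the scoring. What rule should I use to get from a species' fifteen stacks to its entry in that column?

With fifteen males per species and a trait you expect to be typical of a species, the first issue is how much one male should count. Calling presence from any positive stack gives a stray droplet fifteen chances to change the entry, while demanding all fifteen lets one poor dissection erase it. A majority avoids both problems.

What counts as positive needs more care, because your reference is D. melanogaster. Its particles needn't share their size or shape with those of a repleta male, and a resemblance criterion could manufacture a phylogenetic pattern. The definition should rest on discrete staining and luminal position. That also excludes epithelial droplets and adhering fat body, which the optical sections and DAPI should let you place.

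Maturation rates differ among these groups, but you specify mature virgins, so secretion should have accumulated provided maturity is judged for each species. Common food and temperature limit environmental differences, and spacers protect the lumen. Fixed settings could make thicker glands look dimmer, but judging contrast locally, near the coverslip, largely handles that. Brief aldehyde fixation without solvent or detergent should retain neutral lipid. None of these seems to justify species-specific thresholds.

A majority only helps with errors that vary between males, however. Could something make a whole species look empty when it isn't? The particles sit inside a sac and the stain is applied outside, so each stack measures the wall's permeability as well as the contents. Identical processing doesn't make walls identical across four species groups. I can't tell from the design how often that will matter, but these stacks can't distinguish an impermeable gland from one without lipid particles. Nicking the wall before staining can.

I would therefore let the fifteen stacks establish a 1 but never a 0. Enter 1 when more than half the scorable males have discrete luminal LipidTox objects, whatever their shape. Otherwise, stain a further coded set with the glands punctured, imaging retained contents beside the opening, and enter 1 if that set passes. Enter 0 only when the opened glands are consistently negative, and treat everything else as missing.

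Two checks should back each 0. Look by DIC for packed, unstained globules, and try a second dye such as LysoTracker Deep Red, leaving the entry missing if either suggests particles. I'm fairly confident in this rule, and the extra dissections fall only on the doubtful species.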